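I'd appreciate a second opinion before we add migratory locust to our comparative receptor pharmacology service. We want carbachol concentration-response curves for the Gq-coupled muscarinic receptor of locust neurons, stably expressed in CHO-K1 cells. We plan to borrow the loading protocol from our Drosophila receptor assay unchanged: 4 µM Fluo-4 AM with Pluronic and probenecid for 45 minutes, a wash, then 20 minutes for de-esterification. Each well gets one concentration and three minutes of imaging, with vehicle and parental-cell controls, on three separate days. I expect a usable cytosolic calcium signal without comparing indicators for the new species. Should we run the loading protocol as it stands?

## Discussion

Although the receptor comes from a locust, the cell taking up the dye is a hamster cell. Ester cleavage, compartmentalization and dye export are properties of CHO-K1, so any difficulty loading locust neurons would not travel with the receptor gene. Fluo-4 AM at 4 µM with Pluronic for 45 minutes is conventional for this host. CHO cells do pump out the cleaved dye, but probenecid addresses that, and the extra twenty minutes allows cleavage to finish.

Could the expressed receptor change the cells before I add agonist? Strong constitutive Gq signalling might reduce calcium stores or select for lower expression over passages, but nothing here suggests it, and a different indicator would not cure it. Insect muscarinic receptors of this class can generally engage mammalian Gq, so I expect calcium release through the usual pathway.

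During imaging, the cells should not appreciably deplete carbachol, which resists cholinesterases. They may desensitize and drain their stores, but one concentration per well prevents that from carrying into the next dose, and three minutes should capture the peak. A dense monolayer disturbed by pipetting can release ATP and excite its neighbours through endogenous purinergic receptors. The vehicle wells would expose that artefact, while parental cells would reveal any carbachol response independent of the locust receptor.

Fluo-4 could compress very large peaks or buffer small ones, but these are ordinary limits on the apparent potency in any such assay, and I see no reason for them to be worse with this species. Three separate days will show the variation due to loading and culture condition.

A usable cytosolic signal seems highly likely to me. I would use the loading protocol unchanged, without an indicator comparison.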